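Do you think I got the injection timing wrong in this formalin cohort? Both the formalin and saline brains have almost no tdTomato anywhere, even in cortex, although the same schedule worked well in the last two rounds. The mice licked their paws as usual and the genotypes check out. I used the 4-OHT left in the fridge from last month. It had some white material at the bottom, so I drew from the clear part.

Your timing is probably fine, and the 4-OHT is the likely culprit. The white material was almost certainly drug that had come out of solution in the fridge, so the clear part delivered very little. A month in solution may also have degraded it. Missing the formalin window would still leave background labeling in cortex, whereas yours is absent in both groups.

Make it fresh on the day. A standard recipe is to dissolve it at 20 mg/mL in ethanol with shaking at 37°C, mix with oil, and evaporate the ethanol to leave 10 mg/mL. Use the vehicle and dose that worked before (50 mg/kg is typical), protect it from light, and inject only when it's completely dissolved. For storage, keep single-use ethanol aliquots at −20°C and fully redissolve them before use.

Before another formalin cohort, give one or two mice the fresh preparation and look at cortex after your usual wait, at least a week. Restored labeling confirms the diagnosis. If they're still blank, try a new lot of powder and image an old positive slide to check the microscope.

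Any unperfused mice from this cohort could serve for that test, if your protocol allows a second dose, but I wouldn't use their counts as formalin data.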